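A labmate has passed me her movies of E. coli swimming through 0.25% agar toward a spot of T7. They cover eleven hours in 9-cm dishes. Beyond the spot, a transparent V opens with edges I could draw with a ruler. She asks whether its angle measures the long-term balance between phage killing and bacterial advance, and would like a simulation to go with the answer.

A V like this forms when the front picks up phage and loses cells along a spreading stretch. Those cells stop eating, so attractant remains in the V and the gradient tilts toward its middle. Given room, I expect the flanks to curl in and meet at a lagging cusp, carrying a narrow infection onward. Her angle may describe only the opening phase.

I mainly need more distance. I will take hosts passaged to a stable migration speed, start them in the corner of a 24-cm plate, put T7 about 2 cm ahead, and add mineral oil. From 48 hours of frames, each subtracted from the next, I can measure the gap at the leading edge. I will say "steady" only once that width is flat and the infection matches the front's speed.

Her simulation needs distinct nutrient and attractant fields, plus roughly 1/CV² infection stages, CV being the relative standard deviation of lysis time. With one resource or exponential lysis, I could reproduce her V and mistake a modeling artifact for confirmation.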